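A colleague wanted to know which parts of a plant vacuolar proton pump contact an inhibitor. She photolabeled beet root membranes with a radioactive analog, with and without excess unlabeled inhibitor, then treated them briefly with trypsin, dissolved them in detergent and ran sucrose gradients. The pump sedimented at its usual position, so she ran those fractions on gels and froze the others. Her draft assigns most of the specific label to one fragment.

Her result describes only label recovered in the peak. A nicked complex may release a heavily labeled domain in detergent and barely slow down. Sedimentation scales roughly as mass to the two-thirds power, so losing a tenth of the mass costs only about 7% in speed.

She should thaw every fraction, include the pellets, and detect both protein and label on gels. Each band whose labeling falls with competitor needs identification by mass spectrometry or N-terminal sequencing, because pump fragments near the top may lie among other proteins that bind the inhibitor.

For each pump fragment, she should subtract the signal with competitor from that without, correct for the proportion loaded, and sum across the gradient. Shares come from these sums, whose total should be checked against undigested pump. She should also label and digest purified pump and load it directly on a gel. Labeled bands seen there but absent from her peak suggest shedding, although purification can alter labeling and cleavage.

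Evidence for such shedding is thin, and her assignment may survive these checks.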